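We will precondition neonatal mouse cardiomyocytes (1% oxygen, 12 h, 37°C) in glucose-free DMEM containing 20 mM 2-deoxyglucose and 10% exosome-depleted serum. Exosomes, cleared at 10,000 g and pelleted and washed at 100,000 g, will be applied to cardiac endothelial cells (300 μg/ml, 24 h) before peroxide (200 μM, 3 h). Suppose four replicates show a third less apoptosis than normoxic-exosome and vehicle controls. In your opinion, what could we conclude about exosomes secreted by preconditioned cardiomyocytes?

Differential ultracentrifugation was developed for medium from largely healthy cells. It sorts by sedimentation, so calling the pellet exosomes relies on the cells staying intact and secreting.

Your cardiomyocytes probably won't. Hypoxia makes them depend on glycolysis, yet the serum supplies only roughly 0.5 mM glucose against 20 mM deoxyglucose, which blocks glycolysis, hampers the use of glycogen and traps phosphate. Twelve hours of this is likely to cause severe ATP depletion and substantial death. Secretion needs energy and should fall while membrane fragments, organelle vesicles and protein complexes spill out. Many escape the 10,000 g spin and pellet at 100,000 g, even after washing. Because a cell contains far more material than it secretes, even modest lysis could dominate your 300 μg/ml dose. The normoxic control would have little of this debris.

You could conclude that the pelleted material from these injured cultures reduces apoptosis, but you couldn't credit secreted exosomes or preconditioning. I would measure donor LDH release and ATP at harvest, then use hypoxia with glucose, or a brief insult followed by collection in fresh recovery medium. Protection should then be shown to follow density-gradient fractions containing CD63 or TSG101 and lacking calnexin and histones.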